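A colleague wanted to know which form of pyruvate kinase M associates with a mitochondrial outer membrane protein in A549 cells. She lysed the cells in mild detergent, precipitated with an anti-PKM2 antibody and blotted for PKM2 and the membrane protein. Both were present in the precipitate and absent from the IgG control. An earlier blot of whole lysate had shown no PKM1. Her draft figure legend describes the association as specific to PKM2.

The legend goes beyond the evidence, because nothing here shows that the antibody captured only PKM2. PKM1 differs by a single alternative exon, and more than half the residues in that segment are shared. An antibody can distinguish the denatured forms on a Western and still precipitate both from native lysate. Partners of PKM1 would then be credited to PKM2. The IgG lane tests stickiness and would not reveal this.

She should complete the experiment as follows.

1. Compare the antibody's target region between the isoforms, and obtain a PKM1-selective detection antibody.
2. Probe input, IgG and IP lanes for the partner, PKM2 and PKM1. Use duplicate membranes, since the isoforms migrate together.
3. Include PKM1 despite the blank lysate blot. Precipitation can concentrate an undetectable protein into a clear band.
4. Repeat the pulldown under identical conditions in cells lacking PKM2 but still able to make PKM1. This matters most, because PKM1 in a wild-type precipitate could reflect either direct capture or mixed oligomers with PKM2. Knockdown leaves some bait and is less decisive.
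5. Compare PKM1 in both inputs. It often rises when PKM2 is removed, so the knockout can overstate normal cross-capture.

If PKM1 and the partner are missing from the knockout IP but present in its input, she can say that partner recovery depends on PKM2. If both persist above IgG, the antibody cross-reacts and she should report the isoform as unresolved, although PKM2 may still associate. She could then use a second antibody validated by knockout IP, or precipitate each tagged isoform at comparable expression. Pulling down the partner and blotting for both forms gives a further check.

Evidence on how often antibodies behave this way is thin, so she needs to test her own. These controls will not show whether binding is direct, or what share of the wild-type signal belongs to each isoform.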